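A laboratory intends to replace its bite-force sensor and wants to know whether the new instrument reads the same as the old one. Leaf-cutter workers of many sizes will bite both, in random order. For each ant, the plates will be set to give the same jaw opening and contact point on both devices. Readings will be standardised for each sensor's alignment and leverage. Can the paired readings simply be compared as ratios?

Start with what produces a reading. An ant has a peak force P, of which a fraction f(θ) is available at opening angle θ. A sensor with gain g therefore records, apart from bite-to-bite noise,

R = g·P·f(θ).

Taking logarithms gives

log R = log g + log P + log f(θ).

In a regression across body masses, the last term contributes to the slope whenever it trends with mass. That is the concern in scaling work, where larger leaf-cutter workers can meet the plates at narrower angles. There, f must be modelled, and the choice between shared and size-specific optima can affect the exponent.

Here, each ant is compared with itself at an identical angle, so

Rnew/Rold = [gnew·P·f(θ)]/[gold·P·f(θ)] = gnew/gold.

Both P and f cancel, wherever that ant's optimum lies. Any angle correction would divide the numerator and denominator by the same number.

The laboratory should therefore use the plain ratios: take each ant's log ratio, calculate the mean and its confidence interval, and exponentiate. It should accept the new sensor's average calibration if that interval lies within its chosen tolerance around one.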